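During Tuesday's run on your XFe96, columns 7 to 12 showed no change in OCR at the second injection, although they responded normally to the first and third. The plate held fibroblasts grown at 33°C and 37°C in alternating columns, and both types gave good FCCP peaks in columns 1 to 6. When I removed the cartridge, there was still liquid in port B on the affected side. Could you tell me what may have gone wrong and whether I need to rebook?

It looks as though port B didn't discharge in columns 7 to 12, and you will probably need to rebook if you need those wells. The leftover liquid and normal responses to A and C point to delivery rather than your cells. Assuming B held FCCP, the possible causes are these, likeliest first:

1. The B ports were unevenly loaded. Injection is pneumatic, so empty or underfilled ports can let air escape, and a clean half-plate boundary fits a change of tips or reservoir. Fill every B port equally, typically with 22 to 25 µL, including background and unused wells.
2. Air was trapped during loading. Dispense in one smooth movement without blowing out, avoid tapping the cartridge, and check the levels by eye.
3. The cartridge was faulty or sealed poorly against the manifold, or the instrument has an air delivery fault. This becomes the favourite if you're confident about the loading, and it needs a new cartridge or a service visit.

The quickest way to separate these is a dye injection from a carefully loaded spare cartridge into a cell-free plate. If the same half fails, the instrument needs attention before your next booking. If everything fires, loading or that cartridge was responsible. Please send the run file, cartridge lot number and any photo, and keep the cartridge if you still have it.

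Columns 1 to 6 should be usable, and your alternating layout leaves three columns per temperature, which may well be enough for this replicate. In columns 7 to 12, you can keep basal, ATP-linked, leak and non-mitochondrial respiration, provided A was oligomycin and C was rotenone with antimycin. Exclude their maximal and spare capacity values, and check that the background wells on that side look normal.

Rebook only if the left half lacks a treatment or the replication you need.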